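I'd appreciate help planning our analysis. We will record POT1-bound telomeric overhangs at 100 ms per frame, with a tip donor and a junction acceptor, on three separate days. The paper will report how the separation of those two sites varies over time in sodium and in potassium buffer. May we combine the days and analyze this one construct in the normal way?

A lone dye pair on a flexible structure always makes me check the claim attached to it. Trouble comes when one distance is taken to describe the whole shape, since movement toward an unlabeled site can go largely unseen. That is how low tip-to-junction FRET gets mistaken for an extended overhang when the tip is visiting the duplex elsewhere.

Your paper, though, will report the separation of the very sites that carry the dyes. Wherever the tip travels, its distance from the junction is the quantity you want.

Go ahead with the one construct. Apply your standard background, leakage and detection corrections in each buffer, and summarize each day separately so that days serve as replicates. If they agree, combine them for display and present the result as tip-to-junction FRET, with approximate distances.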